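The purpose of staining sex-reversing mouse gonads for Foxl2 and Sox9 is to tally granulosa cells, an ovarian type expected to have only the first protein. Today's reading warns that supporting-like cells can stain the same way. They seem to spread beyond their usual location, too, so excluding that area doesn't rescue the tally.

I also read about collecting dopamine neurons with the reporter Pitx3-eGFP. Other neurons express it, and sorting adult tissue enriches them, probably because classical dopamine neurons survive poorly. Their RNA then gets attributed to dopamine cells. Both methods equate being labelled with being the target, in material where that no longer holds.

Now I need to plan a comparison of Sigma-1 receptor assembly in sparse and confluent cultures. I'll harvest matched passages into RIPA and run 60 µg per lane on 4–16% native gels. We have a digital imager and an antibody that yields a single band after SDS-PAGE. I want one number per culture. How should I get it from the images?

My only evidence of identity would be a stain proven on differently prepared material, and whatever else it marks would inherit the receptor's name. The antibody stands where Foxl2 and the reporter stood, and integrating a whole lane is like pooling every green cell. High-running background would make both cultures look oligomer-rich and could hide a density effect.

Neither reading tells me where to look. It is simply a known feature of these blots that heavy loading can bring up a strong top band, present in knockouts too and weaker with less protein. Nobody knows its source, but it's probably non-specific. Unlike the gonad's extra cells, it can be excluded by position, provided that the regions stay separate.

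I'll set my boundaries using wild-type and knockout lysates at 25 and 60 µg, keeping only signal that depends on the receptor. One extra dish will get 2 µM BD-1047 for three hours, as this antagonist should drain the lower protomer region (P) into the middle oligomer region (O). My number will be O/(O+P) within each lane, with the top excluded.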